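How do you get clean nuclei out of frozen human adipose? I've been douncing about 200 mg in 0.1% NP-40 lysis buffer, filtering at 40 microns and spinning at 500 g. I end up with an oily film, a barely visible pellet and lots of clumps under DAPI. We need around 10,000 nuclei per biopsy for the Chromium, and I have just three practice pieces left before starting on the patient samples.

Lipid carryover is the likeliest problem, followed by overlysis, which releases sticky DNA. A faint pellet is normal for adipose, so judge yield by counting.

Keep everything cold. Pulverize the frozen tissue, then dounce in 2 to 3 mL of buffer with 0.2 to 1 U/µL RNase inhibitor, using about ten loose strokes and five minutes of total lysis. Filter at 100 then 40 microns, dilute to 10 mL with PBS containing 1% BSA and inhibitor, and spin at 500 g for five minutes in a swinging bucket.

Aspirate the fat first, then the supernatant, leaving 50 µL. Move the pellet to a clean, BSA-coated tube with a fresh tip, avoiding the greasy wall. Wash once, resuspend gently in 50 to 100 µL and strain again.

Use your first practice piece to compare three and six minutes of lysis. Ragged nuclei and DAPI strings call for less time or half the detergent, while intact nuclei stuck in debris need better cleanup. If debris persists, try an iodixanol cushion on the second piece, or sort DAPI-positive singlets, accepting some loss. Save the third for a full rehearsal.

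To recover 10,000 nuclei with 3' v3.1, load about 16,000 at 700 to 1,200 per µL. Count by fluorescence, because droplets fool brightfield counters.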